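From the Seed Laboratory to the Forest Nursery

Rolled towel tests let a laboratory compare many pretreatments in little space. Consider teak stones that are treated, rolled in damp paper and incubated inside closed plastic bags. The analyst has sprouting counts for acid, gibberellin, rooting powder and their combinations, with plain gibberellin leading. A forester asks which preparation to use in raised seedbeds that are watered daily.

A bagged towel, like a dish, never drains. Its ranking can reverse in a seedbed, where gibberellin alone may achieve little and seemingly useless additions may succeed together. Leaching is a suspected cause, but evidence is limited and each species needs checking.

Before eliminating any step, sow bed plots with untreated stones, each single treatment, acid followed by gibberellin, and that pair followed by powder. Allow roughly 70 stones per treatment and irrigate as usual. Wait at least two months, and select on living seedlings per stone sown.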